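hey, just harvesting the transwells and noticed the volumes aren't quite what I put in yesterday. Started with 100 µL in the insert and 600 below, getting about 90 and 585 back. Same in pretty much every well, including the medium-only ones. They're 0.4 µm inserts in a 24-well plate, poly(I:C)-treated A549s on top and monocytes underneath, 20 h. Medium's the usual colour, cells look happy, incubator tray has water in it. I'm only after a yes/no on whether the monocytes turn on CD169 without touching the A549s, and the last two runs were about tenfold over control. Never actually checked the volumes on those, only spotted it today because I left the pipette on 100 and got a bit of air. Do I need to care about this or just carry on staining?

Carry on staining. You're missing about 25 µL out of 700, under 4%, which is normal for overnight evaporation plus liquid left on the membrane and plastic. It's the same in the medium-only wells, and far too small to create or hide a tenfold CD169 response.

Harvest all the wells the same way and compare with today's controls as usual. Next time, just set the pipette to about 85 µL for the inserts to avoid drawing air.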